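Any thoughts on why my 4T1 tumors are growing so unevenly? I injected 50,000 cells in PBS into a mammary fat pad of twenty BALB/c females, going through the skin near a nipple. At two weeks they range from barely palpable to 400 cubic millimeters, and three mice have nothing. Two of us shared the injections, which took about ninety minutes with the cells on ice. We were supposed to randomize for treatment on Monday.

Most likely the injections didn't all land in the fat pad. It's thin and easy to miss through the skin, so cells end up under the skin or leak back along the needle track. Next likeliest is settling or clumping, which changes the dose between mice, followed by declining viability over ninety minutes in PBS. Your cell number is reasonable, as 50,000 4T1 cells should take in nearly every BALB/c mouse.

The quickest check is to plot volume by injector and injection order, using cage order if that's all you have. A difference between the two of you suggests technique, a decline over time suggests dying cells, and jumps between syringe loads suggest settling. Tumors that move with the skin were probably placed too superficially.

You can probably still randomize on Monday. Have one person remeasure everything, and set an entry window before assigning groups, for example 50 to 150 cubic millimeters. Rank eligible mice by volume and randomize within blocks of similar size, balancing injector where possible. Small tumors can enter as they reach the window, with treatment timed from enrollment. Leave out the three without tumors unless they catch up, and exclude the largest, watching them for ulceration and your size limit. If that leaves too few for your planned comparison, treat this as a pilot and repeat it.

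Next time, have one person inject the fourth fat pad under anesthesia, ideally through a small incision if your protocol allows. Use 25 to 50 µL and a 27 to 30 gauge needle, watch the pad swell, and wait several seconds before withdrawing. Prepare log-phase cells in batches you can use within about thirty minutes, mix before loading each dose, and check that the leftovers are still around 90% viable. If you must inject through the skin, practice with dye on cadavers and consider 50% Matrigel to limit leakage. Injecting about 25% extra mice will give you room for exclusions.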